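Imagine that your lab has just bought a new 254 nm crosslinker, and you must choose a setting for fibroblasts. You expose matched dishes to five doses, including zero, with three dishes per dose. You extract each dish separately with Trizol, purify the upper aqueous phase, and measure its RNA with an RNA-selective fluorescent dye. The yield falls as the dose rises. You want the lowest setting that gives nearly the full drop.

Now, UV, Trizol and separate tubes may remind you of a real difficulty. When people measure protein at the interphase, crosslinked complexes bring additional free protein with them. Their unirradiated tube underestimates background, and proteins that never touched RNA can look enriched. Those people must pool isotope-labeled cells before extraction and see an RNase-dependent gel shift before they call anything a binder.

But look at what you measured. It was RNA in the aqueous phase. Free protein at the interphase contributes nothing to that reading, so your zero-dose dishes are a sound reference and you can construct an ordinary dose curve.

First, subtract the reagent blank and convert fluorescence to concentration with your standards. Dilute and reread anything beyond their range.

Second, multiply by the dilution factor and the sample volume to get RNA per dish. Your dishes were matched, so you can compare these yields directly, provided you collected the same share of the aqueous layer each time.

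Third, divide each yield by the mean yield at zero dose, and subtract the answer from one. That gives the fraction lost from the aqueous phase. If a quarter of the RNA remains, for instance, the loss is three quarters.

Fourth, plot that fraction against dose, showing every dish as well as the means, so that you can judge the differences against the scatter.

Fifth, find where the curve flattens and take the lowest dose near that plateau. If it is still climbing at your highest setting, extend the series.

Finally, check RNA integrity at the chosen dose, as you would whenever you use UV, and confirm the yield on another day with the same lamp distance and cell density. Then write the setting in your protocol and use it.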